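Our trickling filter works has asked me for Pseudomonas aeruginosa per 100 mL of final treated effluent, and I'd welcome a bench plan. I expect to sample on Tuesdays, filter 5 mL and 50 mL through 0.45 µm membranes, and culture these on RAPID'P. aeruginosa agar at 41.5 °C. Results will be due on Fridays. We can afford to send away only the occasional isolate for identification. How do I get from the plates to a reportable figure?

Most people would count the blue and green colonies on Wednesday and stop. In treated effluent, that finds fewer than one in ten true colonies, since most are tinged brown, and the bulk of what it does count is other organisms. Including brown brings detection to about 85%, but around a third of that total is still false. You need a second plating to remove most of those.

1. On Tuesday, incubate the membranes at 41.5 ± 1 °C for 21 ± 3 hours.
2. On Wednesday, choose membranes with well-separated colonies and pick every blue, green, brown or brown-tinged one.
3. Streak each directly onto fresh RAPID'P. aeruginosa agar, allowing at most eight to a plate. Use the same temperature and time again.
4. On Thursday, count the streaks that have grown. Expect about a quarter to be blank. In effluent, almost all such failures are other organisms, so leave them out.
5. Calculate colony-forming units per 100 mL as 100 × the number that regrew ÷ the millilitres filtered through the membranes you picked from.

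Spend your identification budget on any isolates you intend to store. Leaving the original membranes in for another day does no better than restreaking with this kind of water.

"Can I be certain this will work for us? I'd hate to throw away real positives."

Treated effluent, on your membranes and agar at your temperature, is exactly where it is known to work, and it loses very few real positives. It does not guarantee the identity of each colony, as roughly a tenth of those you keep will still be other organisms. That is a large improvement on a third, and the extra day fits your deadline. Restreak on Wednesday and report Thursday's count.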